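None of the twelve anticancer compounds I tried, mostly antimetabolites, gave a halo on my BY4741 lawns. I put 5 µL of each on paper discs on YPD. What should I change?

Change the medium first, since YPD supplies nutrients that bypass or compete with many antimetabolites.

1. Use minimal medium with only histidine, leucine, methionine and uracil. Uracil competes with some pyrimidine analogues, so a prototroph is better still.

2. Spread a thin lawn of about 100,000 cells and apply 10 µL of 10 to 50 mM stocks, solubility permitting. Include solvent and 5-fluorocytosine controls, and read after one and two days at 30 °C.

3. Yeast activates many nucleosides poorly. For cytarabine and vidarabine, express human deoxycytidine kinase (dCK) plus human adenosine kinase. Native uptake should suffice in a prototroph without added thiamine, adenine, uracil or leucine, but add hENT1 if sensitivity stays weak. For others, use hENT1 plus dCK (gemcitabine) or HSV-TK (thymidine analogues).

4. For hydrophobic compounds, try a pdr1 pdr3 double mutant to reduce efflux.

Retest remaining negatives in liquid dilution series, which reveal partial inhibition that halos miss.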